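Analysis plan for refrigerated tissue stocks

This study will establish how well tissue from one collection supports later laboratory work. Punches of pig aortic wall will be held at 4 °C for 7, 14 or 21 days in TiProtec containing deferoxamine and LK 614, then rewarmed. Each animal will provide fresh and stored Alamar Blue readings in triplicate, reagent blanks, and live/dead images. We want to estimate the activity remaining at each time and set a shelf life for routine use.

The usual first choice would be to keep the complete solution and compare stored tissue with each animal's fresh baseline. That choice is appropriate here.

There is a reason to omit the iron chelators when thick human lung slices are stored for three to four weeks and rewarmed in their storage solution. In that setting, they can substantially lower metabolism without a matching change in live/dead staining. Our material is blood vessel wall, for which chelator protection against cold injury is established. The limited evidence from lung does not justify removing that protection, even at our 21-day time point. Both additives will stay, and the analysis will proceed as follows.

1. We will define the minimum acceptable retained activity before collecting data, according to the needs of the later experiments.
2. Punches from each aorta will be randomized among fresh measurement and the three storage times, so that position along the vessel does not track duration.
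3. Punch size, solution volume, dye incubation and reader settings will be held constant. All stored groups will undergo the same rewarming procedure before measurement.
4. Triplicates will be averaged. For each animal and time, percent retained activity will be 100 × (stored signal − blank) / (fresh signal − blank).
5. We will plot each animal's values and report means with confidence intervals. The animal will be the unit of replication, since its punches are not independent.
6. Live/dead images will be scored blind and reported as supporting information on membrane integrity and the location of damage.
7. The shelf life will be the longest tested duration through which activity meets the preset requirement.

This shelf life will apply to metabolic activity. Any later use that depends on contraction or endothelial relaxation will need a test of that function.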